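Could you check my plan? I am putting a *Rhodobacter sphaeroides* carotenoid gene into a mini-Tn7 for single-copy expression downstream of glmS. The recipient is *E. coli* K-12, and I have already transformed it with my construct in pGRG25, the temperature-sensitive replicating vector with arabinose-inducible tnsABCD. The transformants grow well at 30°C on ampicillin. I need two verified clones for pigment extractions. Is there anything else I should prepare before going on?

Go ahead as planned. An extra conjugal helper and a separate transposase plasmid matter when *Rhodobacter* is the recipient of two suicide plasmids, a cross that can yield nothing. In your experiment, *Rhodobacter* only supplies the gene. Your *E. coli* already holds transposon and transposase on a replicating vector, so no mating is needed and expression is not fleeting.

Grow the transformants overnight at 30°C with arabinose and without ampicillin, then streak at 42°C to lose the vector. Screen colonies by junction PCR and keep two positives that are ampicillin-sensitive.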